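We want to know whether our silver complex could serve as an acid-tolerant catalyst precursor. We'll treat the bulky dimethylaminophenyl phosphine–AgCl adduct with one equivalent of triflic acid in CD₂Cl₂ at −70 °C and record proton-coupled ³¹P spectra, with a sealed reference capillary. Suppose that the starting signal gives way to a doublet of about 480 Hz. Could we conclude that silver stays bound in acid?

Shift drift on cooling needn't concern you, as you have a reference and are judging by a splitting.

The difficulty is that a splitting doesn't name the partner responsible. Where a labile metal can be drawn off as a solid, a proton can replace it on the donor atom, and the replacement may produce a similar pattern.

That is what triflic acid does to this type of complex, probably driven by AgCl precipitation. The resulting P–H coupling is about 480 Hz, almost the same as the Ag–P coupling of the protonated complex that retains silver. You could therefore certify as acid-tolerant a compound that had lost its metal.

Switch on proton decoupling. A phosphonium doublet collapses to a singlet, and has a matching proton doublet near 6.6 ppm. For a sample that keeps its silver, add one equivalent of 4 M HCl in dioxane (0.25 µL per µmol) to fresh, cold complex. Chloride apparently secures the metal in an ammonium/P–AgCl₂⁻ zwitterion. Warm from −70 °C to between −60 and −50 °C to resolve a doublet that persists under decoupling. Claim survival only for that acid and that cold range, because the product slowly decomposes above −50 °C.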